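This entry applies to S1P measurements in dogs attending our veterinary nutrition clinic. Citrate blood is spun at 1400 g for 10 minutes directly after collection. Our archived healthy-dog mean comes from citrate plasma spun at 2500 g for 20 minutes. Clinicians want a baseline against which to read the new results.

The usual approach is to allow for higher S1P after the milder spin because platelets store it. This overlooks that a moderate spin can clear most platelets, while a prolonged hard one can add some S1P, perhaps from compacted red cells. That pattern comes from human plasma, where labs' results are mixed, so test it in dogs.

1. Prepare each healthy dog's fresh blood both ways. Pairing removes differences between animals.
2. Count platelets in both plasmas using canine analyser settings. Clearance differs between labs without known cause and cannot be assumed.
3. If many persist, re-spin the separated plasma at 15,000 g for 10 minutes before freezing, and adopt this routinely. Freezing ruptures platelets, making later removal ineffective.
4. Anticipate slightly lower clinic values only after counts confirm removal, because retained platelets could reverse the difference.
5. Apply the same citrate correction to both datasets, since dilution alone shifts values by about 10%.
6. Multiply the archived mean by exp(mean(ln(clinic protocol/archive protocol))) and report a confidence interval, because a factor cannot be borrowed from humans.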